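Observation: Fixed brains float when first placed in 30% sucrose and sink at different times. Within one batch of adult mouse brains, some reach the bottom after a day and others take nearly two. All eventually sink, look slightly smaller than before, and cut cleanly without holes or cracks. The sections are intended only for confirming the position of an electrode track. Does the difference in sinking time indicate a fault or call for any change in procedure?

No, this is normal, and you don't need to change anything. Adult mouse brains commonly take one to two days to sink in 30% sucrose. They float because the solution is denser than the tissue, and sink as water leaves and sucrose enters. Small differences in size, fixation and trapped air account for the spread in timing, and the slight shrinkage is an expected osmotic effect. Clean sections without holes or cracks show that the cryoprotection is working.

Keep using sinking as the endpoint, with each brain at 4 °C in at least ten times its volume of solution. Early sinkers can wait for the rest, so allowing two to three days lets you freeze the batch together. If one is still floating after three or four days, dislodge any bubbles and replace the sucrose.

When you locate the track, match sections to the atlas by anatomical landmarks, since shrinkage makes measured distances slightly shorter than they were in the living brain.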